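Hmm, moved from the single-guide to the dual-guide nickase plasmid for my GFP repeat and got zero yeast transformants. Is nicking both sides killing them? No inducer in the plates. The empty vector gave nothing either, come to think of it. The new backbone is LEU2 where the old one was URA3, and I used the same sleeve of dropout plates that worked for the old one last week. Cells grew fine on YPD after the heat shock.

It's almost certainly the plates. If that sleeve selected your URA3 plasmid, it lacks uracil, and the new LEU2 plasmid can't rescue a ura3 strain on it. That explains why the empty vector failed too, while the cells grew on YPD. Nothing here suggests the nicks are killing them, especially without inducer.

Repeat on SC minus leucine with 2% glucose, after checking that the dropout mix contains uracil and that your strain is leu2. Use your usual lithium acetate protocol with about 200 to 500 ng of plasmid, and include the empty vector and a no-DNA control. Plate 10% and 90% separately and allow two to three days at 30 °C. If you still have transformation mix in the fridge, spread that on the new plates as well, since it may save you a round. Remember to switch your liquid and induction media to minus leucine too.

If the empty vector still gives nothing, try a known good LEU2 plasmid. Colonies with that would point to your new backbone or DNA prep, while none would point to the medium or the transformation. Only if the empty vector works and the dual-guide plasmid doesn't would I consider toxicity from leaky nickase expression, and then I'd check the plasmid by digest and compare each guide alone in the same backbone.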